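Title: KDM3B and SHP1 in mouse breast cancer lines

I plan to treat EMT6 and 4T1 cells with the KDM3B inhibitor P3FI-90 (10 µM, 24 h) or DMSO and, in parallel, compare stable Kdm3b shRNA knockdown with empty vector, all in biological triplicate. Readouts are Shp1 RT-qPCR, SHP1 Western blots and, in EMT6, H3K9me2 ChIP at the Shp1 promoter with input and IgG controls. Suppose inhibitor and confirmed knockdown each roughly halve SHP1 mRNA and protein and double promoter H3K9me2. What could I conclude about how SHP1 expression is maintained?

Your two comparisons each carry something besides reduced KDM3B activity. P3FI-90 at 10 µM may affect related demethylases, which DMSO doesn't control for, while empty vector doesn't reproduce hairpin processing or off-target silencing. To explain your result, though, these unrelated perturbations would have to produce the same changes in mRNA, protein and chromatin independently. That is much less likely than their shared target being responsible, and agreement between acute inhibition and stable knockdown also argues against adaptation during selection.

I would also ask whether the ChIP normalisation cancels what it should. Input corrects for chromatin amount and IgG estimates background, but neither corrects for nucleosome occupancy. Occupancy alone would have to double, which is a lot for a promoter whose output only halves, so it is more likely a partial contributor. Total H3 ChIP would separate the two. A global rise in H3K9me2 wouldn't invalidate the local increase either, and with limiting antibody it would tend to understate it, although you couldn't claim the effect is unique to Shp1.

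You could reasonably conclude that KDM3B helps maintain SHP1 mRNA and protein in both lines, and that in EMT6 it keeps promoter H3K9me2 low, consistent with sustaining transcription by removing this repressive mark. The data wouldn't yet show that KDM3B acts directly at the promoter or that the mark causes the decline. KDM3B ChIP and rescue with wild-type versus catalytically inactive enzyme would strengthen that mechanism, but your main conclusion stands without them.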